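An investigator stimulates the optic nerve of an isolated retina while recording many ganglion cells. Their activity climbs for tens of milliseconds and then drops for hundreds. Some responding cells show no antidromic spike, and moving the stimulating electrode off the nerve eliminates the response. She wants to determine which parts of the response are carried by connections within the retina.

A hasty report would assign both phases to gap junctions and could greatly overstate coupling.

Question 1. Why do her observations leave the early climb unexplained?

Answer. They show that it requires nerve stimulation and can occur without a detected antidromic spike. A stimulation-induced change in the cell's own excitability could satisfy both conditions.

Question 2. What should she do next?

Answer. She should follow cells firing above 1 Hz through 100–200 shocks, then repeat in 100 µM meclofenamic acid, comparing each phase with the preceding 320 ms of baseline. Disappearance of the drop verifies that this gap-junction blocker acted. Separately, she should block inhibition with 100 µM picrotoxin and 1 µM strychnine.

Question 3. Suppose each treatment removes the drop but spares the climb. What follows?

Answer. The drop probably passes through coupled inhibitory amacrine cells. The climb should not be assigned to coupling and may partly reflect intrinsic excitability. That inference is indirect, because she has not excluded residual coupling, excitatory chemical transmission or efferent fibers.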